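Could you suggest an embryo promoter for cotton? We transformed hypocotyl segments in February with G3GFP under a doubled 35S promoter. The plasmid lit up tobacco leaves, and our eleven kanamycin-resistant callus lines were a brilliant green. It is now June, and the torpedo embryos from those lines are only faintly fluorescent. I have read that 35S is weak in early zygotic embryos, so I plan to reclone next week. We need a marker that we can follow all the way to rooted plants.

Bright callus followed by faint embryos can arise from the fluorescent protein itself. Variants that look alike in tobacco and cotton callus part ways during somatic embryogenesis, for reasons still unknown. G3GFP goes pale, whereas sfGFP and Clover remain strong in an otherwise identical construct. Doubled 35S is therefore capable of lighting up four-month somatic embryos, whatever it does in early zygotic ones. Replacing it could cost you months and leave the problem in place.

1. Keep your promoter and backbone, and replace G3GFP with Clover. This is the change most likely to help. If red suits your screening, tdTomato is the strongest red choice and also makes tissue pink in white light.
2. Check the new plasmid in tobacco, purely to confirm that it functions.
3. Transform cotton with Clover, G3GFP and empty vector in parallel, keeping several independent lines of each.
4. Photograph callus, stage-matched embryos and regenerated organs without altering the green settings. For each tissue, calculate R = (G3GFP − background) / (Clover − background), taking the background from matching empty-vector material.
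5. Follow R through development. If it declines after differentiation across lines, the variant is the likely cause. Return to the promoter or tissue only if Clover fades as well.
6. Keep your eleven lines meanwhile. Test the faint embryos by PCR for the transgene and by western blot for the protein before calling them escapes or silenced. Later, score young leaves, because even Clover can look dull in old ones, possibly owing to chlorophyll.
7. Confirm in the progeny that fluorescence and the transgene are inherited together.

Expect Clover to be brighter in embryos, but do not count on a particular fold gain. The evidence is qualitative and limited to one cultivar, and insertion sites may contribute, which is why you need independent lines.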